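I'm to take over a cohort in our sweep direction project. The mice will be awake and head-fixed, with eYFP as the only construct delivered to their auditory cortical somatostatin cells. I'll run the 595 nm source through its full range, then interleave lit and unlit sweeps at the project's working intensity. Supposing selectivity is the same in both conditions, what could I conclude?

A heavy exposure followed by a null makes me pause, because a system that has been damaged may have no effect left to show. Strong interneuron silencing can remove sound responses and leave cortex irreversibly bursty, probably flattening the difference between trial types. Experience varies between labs, which is why I'd titrate upward and check cortical state in halorhodopsin animals.

That chain of events, though, starts with light taking inhibition away, and brightness alone is not silencing. These cells carry only a fluorescent label, which pumps no ions. With no opsin, the power series cannot drive that loss of inhibition.

I'll run the cohort as written. Matching selectivity, with a reasonably narrow confidence interval, would mean what it usually means in a light-only control: switching on the working light does not itself appreciably change direction selectivity.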